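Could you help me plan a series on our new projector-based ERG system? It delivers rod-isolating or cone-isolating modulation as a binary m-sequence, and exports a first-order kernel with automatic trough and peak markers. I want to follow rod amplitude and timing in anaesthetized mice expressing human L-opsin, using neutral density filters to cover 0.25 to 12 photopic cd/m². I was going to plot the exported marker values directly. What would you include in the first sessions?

Use those sessions to see whether the kernel keeps its shape and sign as you remove filters. With white noise stimulation, these mice give a normal rod response in dim light, but an upside-down, cone-like one at roughly 2.5 to 10 cd/m². Your software would put markers on either, and joining them could give a misleading adaptation curve. The picture isn't consistent from lab to lab, and I wouldn't assume that range carries over to your m-sequence.

1. Take a few mice and record both stimulus types twice at 0.25 cd/m², then twice at 12 cd/m². Give the rod and cone stimuli the same mean luminance and chromaticity. Add an unmodulated recording at each level.

2. Export the full kernels. Confirm that they are cross-correlations with the targeted pigment's excitation, with the positive state meaning more excitation, and disable any automatic flipping or rectification.

3. Analyse the unmodulated records against the same sequence, and overlay the resulting noise on both repeats. Base detection on the kernels, which can reveal responses that you cannot see in the raw signal.

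4. Inspect the shapes. The dim rod kernel should have a trough and then a peak, both later than the cone's, followed by another trough. Look closely at any bright kernel that leads with a peak.

5. If that reversal repeats and stands above noise, fill in the filter steps, again in duplicate, to find where it begins. I'd start by sorting on polarity before allowing any markers, and see how cleanly that works. Correlate each kernel with the dimmest rod kernel and with that level's cone kernel multiplied by −1. Use r itself, as r² scores mirror images equally.

6. Call kernels within the noise undetectable. My own preference for reversed kernels is to show them in a separate figure and simply describe them.

Then plot the exported values only for levels where both repeats show the normal rod shape.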